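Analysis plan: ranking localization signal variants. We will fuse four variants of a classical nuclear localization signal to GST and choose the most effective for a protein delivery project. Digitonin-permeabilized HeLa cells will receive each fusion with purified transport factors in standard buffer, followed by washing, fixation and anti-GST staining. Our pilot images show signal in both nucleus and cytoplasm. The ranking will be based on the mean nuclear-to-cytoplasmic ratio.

The ratio's denominator comes from washed cytoplasm, which should contain little soluble cargo. Signal there may be fusion protein stuck to cell remnants. Doubling it halves the ratio, so a sticky variant could rank last despite importing well.

We will therefore collect the ranking data with 0.01% Triton X-100 in the transport mix. This trace can suppress sticking while preserving nuclear accumulation. Reactions will contain 1 µM each of cargo, importin β1 and NTF2, plus importin α, 2 µM Ran and an energy-regenerating system. After 60 minutes at room temperature, we will wash, fix and score at least 30 cells per condition.

Support for the additive is only qualitative, so we will first compare it with no blocker and 1% BSA, using identical imaging. We will adopt the cleanest condition that excludes anti-PARP antibody during detergent-free staining, with 0.25% Triton as the positive control. Nuclei must also exclude a cargo-sized dextran, and import must require receptors and energy. Leakage will prompt less Triton or a switch to 1% BSA.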